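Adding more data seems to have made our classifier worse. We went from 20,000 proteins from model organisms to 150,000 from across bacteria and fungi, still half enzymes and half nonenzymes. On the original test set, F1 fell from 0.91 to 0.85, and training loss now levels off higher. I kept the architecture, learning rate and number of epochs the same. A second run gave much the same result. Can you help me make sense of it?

I suspect the new labels are noisier. Outside model organisms, many enzymes lack EC numbers and end up as negatives, which would raise training loss. Read 50 new negatives that your old model confidently calls enzymes. If many look catalytic, screen all negatives by name, family and catalytic GO terms regardless of model score, drop probable enzymes from the training negatives and retrain. Requiring high annotation scores isn't enough, since they only measure how much is recorded.

Alternatively, model organisms are now diluted, so your original test set misses gains elsewhere. Compare both models on well curated, held-out bacterial and fungal proteins. If the new one wins there, fine-tune it on the original 20,000 or upweight them.

If the labels look sound and it wins nowhere, it may be underfitting the more varied data, so try longer training with learning rate decay, then a larger model. Also check for close homologs between the original training and test sets, which could have inflated the 0.91.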